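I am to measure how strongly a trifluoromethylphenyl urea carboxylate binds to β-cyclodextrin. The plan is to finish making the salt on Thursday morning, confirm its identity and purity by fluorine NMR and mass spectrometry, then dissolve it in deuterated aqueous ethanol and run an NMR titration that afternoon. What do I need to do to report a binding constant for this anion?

First I should be sure what will be in the tube. A salt of this kind has its aryl CF₃ replaced by COOH when it spends many weeks crystallising from aqueous ethanol, and the solution ends up holding the product too. I would suspect close relatives of doing likewise. Given an old stock, I would check its purity and look by negative electrospray for an ion 23.998 Da below the parent, or I might measure binding for the wrong guest.

My material will be made, verified, dissolved and titrated on the same day. It will have had hours in solution, so the morning's characterisation is enough and the ordinary procedure applies.

1. I will prepare the salt at a known concentration, low enough that dilution does not move its signals, and record the starting spectrum.
2. I will dissolve the cyclodextrin in a portion of that same solution, which keeps the guest concentration constant during additions.
3. I will add this in about fifteen portions at a fixed temperature, mixing and recording a spectrum each time, and get as near to saturation as solubility allows.
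4. I will follow several guest signals against a consistent reference. If exchange is fast, each change in shift is proportional to the fraction bound.
5. I will fit the shifts together to a 1:1 isotherm, using K = [HG]/([H][G]) and the mass balances for host and guest. Systematic residuals would send me back to the binding model.
6. I will repeat the titration with another freshly prepared solution to estimate the uncertainty, and state the solvent and temperature with the result.

I will run the titration on Thursday as planned and assign the binding constant to the parent CF₃ anion.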